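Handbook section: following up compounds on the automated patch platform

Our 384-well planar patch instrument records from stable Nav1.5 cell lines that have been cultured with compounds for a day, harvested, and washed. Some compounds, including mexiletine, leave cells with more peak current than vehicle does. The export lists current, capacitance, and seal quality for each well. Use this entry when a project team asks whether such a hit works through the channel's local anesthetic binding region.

1. Build a Y1767A line first. This choice matters most. The usual F1760A counterscreen suits acute block, but mexiletine continues to increase its current after long exposure, which can get a hit misfiled as acting elsewhere. Y1767A eliminates that increase. Add F1760A if capacity permits.
2. Reconsider the residues for each unfamiliar compound. Compare side-chain orientations across structures, check local model quality, and consider fenestrations and the uncharged drug. Larger molecules may contact both residues.
3. Confirm that the matched wild-type line responds. Some preparations do not, and a flat mutant result then means nothing.
4. Divide each culture into compound and vehicle flasks for 24 hours, so that each line has its own reference. Include 100 µM mexiletine as a control. Account for serum binding with free concentration = total concentration × unbound fraction.
5. Wash thoroughly, because lingering blocker can conceal a gain. Distribute all groups across each plate to keep plate effects out of the comparison.
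6. Use roughly 15 mM external sodium to maintain voltage control. Hold at around −140 mV and verify full availability in every line, so that inactivation shifts do not masquerade as changes in channel number.
7. Convert peaks to pA/pF and take the compound-to-vehicle ratio for each line. Mexiletine should give about one in Y1767A and more than one in the others.
8. Test the line-by-treatment interaction, nesting wells within independent cultures, because wells from one flask are related. Plan replication from a pilot plate series, as gains may be only a few tens of percent.
9. Examine trafficking separately, for example by membrane staining, since current alone cannot establish it.
10. Report a lost response as consistent with a binding requirement. Support for this approach covers few drugs and concentrations, and binding has not been measured directly. Check further concentrations and the mutant's baseline expression and gating.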